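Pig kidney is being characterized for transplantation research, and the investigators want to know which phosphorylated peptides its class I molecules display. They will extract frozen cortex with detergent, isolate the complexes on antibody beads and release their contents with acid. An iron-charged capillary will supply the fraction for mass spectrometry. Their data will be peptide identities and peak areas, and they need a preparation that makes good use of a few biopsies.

A peak area is roughly proportional to amount × fraction recovered × ionization efficiency. C18 binds by hydrophobicity, so it can lower both of the last two factors: polar peptides escape, and suppressing detergents and polymers accompany the rest. Binding by polarity reverses that selection, which leads to hydrophilic interaction chromatography. The steps follow from what the extract contains.

Tissue releases DNA, which can stop capillary flow. Therefore extract with 100 U/mL Benzonase and 2 mM MgCl₂, keeping the magnesium free of EDTA. Losses are otherwise invisible, so spike the isolated peptides with phosphopeptide standards before drying.

A polar surface comes from 10 µL polyhydroxyethyl aspartamide (12–20 µm particles, 200 Å pores), settled onto glass fiber in a tip at 350 × g. Retention requires little water, so the binding mixture is 90% acetonitrile/20 mM ammonium formate, pH 3. Prepare the bed with 100 µL each of 0.5% formic acid, this mixture, 200 mM ammonium formate and water, then two further portions of the mixture.

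Peptides dissolve more readily in aqueous buffer, so give them 10 µL of 200 mM ammonium formate first and 90 µL acetonitrile second. Load, then clear contaminants with 100 µL binding mixture. Water weakens retention, so two 100 µL additions of 50% acetonitrile/0.2% acetic acid recover the peptides. Unbuffered formic acid would dislodge proteins as well. Choose the enrichment input from an aliquot's peptide, polymer and β2-microglobulin signals.

Iron also attracts carboxylates, which must therefore be capped. Remove water by drying once, then twice from methanol. Inside a fume hood, perform two cycles of 80 µL anhydrous 3 M methanolic HCl and evaporation. Esters form quickly while side products keep accumulating, so each reaction lasts 15 minutes. Deliver the product to Fe-NTA at 0.5 µL/min in 50 µL of 1:1:1 methanol/acetonitrile/0.01% acetic acid. The search must allow a shift of 14.0157 × (Asp count + Glu count + 1) Da.

Apparent recovery, signal after cleanup divided by signal before, includes ionization and can thus exceed 100%. Direct support for phosphopeptides is lacking, so test this reasoning against C18 on a shared extract.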